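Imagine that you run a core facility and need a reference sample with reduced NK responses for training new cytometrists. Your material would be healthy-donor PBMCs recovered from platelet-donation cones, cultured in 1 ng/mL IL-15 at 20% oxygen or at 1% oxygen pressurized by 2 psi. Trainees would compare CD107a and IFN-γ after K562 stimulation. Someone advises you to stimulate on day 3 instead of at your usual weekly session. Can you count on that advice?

Yes, you can. In healthy-donor PBMCs grown this way, a day-3 challenge reveals lower CD107a and lower IFN-γ in hypoxia. Wait a week and your trainees will see matching degranulation, with more IFN-γ in the supposedly weak sample. What the timing gives you is a reference for those two stains. Killing must be measured through target death, since enriched NK cells remain poor killers after seven hypoxic days even though their CD107a is normal. So start the cultures three days before the session, leave the PBMCs unseparated, and include unstimulated wells for subtraction.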